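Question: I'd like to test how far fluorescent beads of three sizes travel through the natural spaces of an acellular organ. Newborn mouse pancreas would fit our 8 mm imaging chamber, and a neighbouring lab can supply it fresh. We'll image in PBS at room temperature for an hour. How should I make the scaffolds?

Best answer: You are studying gaps, and gaps survive the emptying of a structure only if their walls can stay apart unaided. Weak walls settle together even when their ingredients remain.

Newborn pancreatic matrix probably needs its cells as bracing, since even brief, dilute NaOH leaves it collapsed and dense. Beads might then be excluded from spaces that were originally open, and you would underestimate the organ's accessibility.

Crosslink before you decellularize. Give the intact tissue 5 minutes at room temperature in freshly dissolved 5 mM EDC in 0.1 M MES, pH 4.7. Continue with acetone for 2 hours, 10 mM NaOH until transparent (about 20 minutes), and DNase I for 2 hours at 37°C, with agitation and water rinses, then three days in PBS with antibiotics. This retains lobules and basement membranes, though exact pore sizes are unverified. Before adding beads, check against native sections that your EDC-treated scaffolds have open acinar and ductal spaces.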